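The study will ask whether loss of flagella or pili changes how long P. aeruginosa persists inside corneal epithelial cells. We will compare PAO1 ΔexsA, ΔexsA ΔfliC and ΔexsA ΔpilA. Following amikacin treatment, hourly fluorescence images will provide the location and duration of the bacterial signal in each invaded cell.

The conventional choice is to give every strain pBAD-GFP and induce with arabinose. That choice is troublesome with secretion-competent PAO1, where it reduces type III secretion in broth and shows less cytoplasmic spread than a secretion-promoter reporter. Here, all three strains lack ExsA. They have no type III secretion or secretion-dependent spread to lose, and none could activate the reporter. We will therefore use pBAD-GFP throughout, add 1% arabinose to all wells after killing extracellular bacteria, and compare location and persistence directly.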